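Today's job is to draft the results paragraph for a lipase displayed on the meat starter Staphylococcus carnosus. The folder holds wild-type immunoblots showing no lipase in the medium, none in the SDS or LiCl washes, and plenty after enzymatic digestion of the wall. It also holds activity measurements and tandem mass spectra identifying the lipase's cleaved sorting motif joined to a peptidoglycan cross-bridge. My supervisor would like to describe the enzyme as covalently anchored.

The usual argument infers anchoring from wash resistance and release by wall digestion, and its flaw is that tightly bound or trapped proteins can behave identically without any sortase. That would matter if the blots were all I had. Here, though, the spectra identify the junction between the lipase and peptidoglycan, which demonstrates the bond directly. I need no sortase-null strain to make this claim. I will write that the lipase is covalently anchored, citing the spectra for the linkage and the blots for its location in the wall.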